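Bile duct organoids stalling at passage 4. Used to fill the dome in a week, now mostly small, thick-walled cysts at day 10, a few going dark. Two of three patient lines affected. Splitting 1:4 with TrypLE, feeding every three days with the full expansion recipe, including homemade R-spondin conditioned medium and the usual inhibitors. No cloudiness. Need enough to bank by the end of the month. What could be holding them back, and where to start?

I'd suspect the R-spondin conditioned medium first, particularly if the batch changed or has been in the fridge for over a couple of weeks. Small, thick-walled cysts suggest differentiation from weak Wnt signaling, and patient lines differ in sensitivity. Next come overdigestion with TrypLE and sparse reseeding, then stale supplements, especially forskolin, which helps keep cysts inflated.

Make fresh medium today and compare your current R-spondin with a proven batch or recombinant R-spondin 1 at 500 ng/mL, including the healthy line. Recovery within four or five days only with new R-spondin implicates the batch, while recovery in both points to the old medium. Send a mycoplasma test too, since it causes no cloudiness.

Meanwhile, rescue the remaining wells by breaking them mechanically into fragments and replating at 1:1 or 1:2 in fresh matrix, pooling sparse domes within each line. Use the new R-spondin, add 10 µM Y-27632 for three days and feed every two days.

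If nothing improves in a week, try Wnt3a conditioned medium at 30% and another matrix lot. Given your deadline, thaw any earlier vials now. Freeze healthy cultures as they become available, two or three days after splitting, because a few vials of growing organoids will recover better than many stalled ones.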